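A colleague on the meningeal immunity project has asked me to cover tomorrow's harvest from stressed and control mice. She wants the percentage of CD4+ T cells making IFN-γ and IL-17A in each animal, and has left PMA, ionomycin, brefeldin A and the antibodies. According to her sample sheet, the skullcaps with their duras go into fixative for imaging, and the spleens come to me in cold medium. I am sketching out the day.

Does the order of preparation need changing? It would if I were measuring these cytokines in dura. Those scarce cells are said to survive stimulation poorly once digested, so I would stimulate the whole membrane and dissociate it afterwards. But the duras are going to the microscope, and my samples are spleens. They release plenty of lymphocytes without enzymes, and those cells are routinely stimulated in suspension. The standard procedure is right.

I'll press each spleen through a 70 µm strainer, lyse the red cells, wash and count. About a million cells per well will get 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A in complete RPMI for 4 hours at 37°C in 5% CO₂. A second well from each mouse will get brefeldin A alone to show the background. After viability and surface staining, I'll fix, permeabilize and add the two cytokine antibodies. She will get each result as a percentage of live CD4+ T cells.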